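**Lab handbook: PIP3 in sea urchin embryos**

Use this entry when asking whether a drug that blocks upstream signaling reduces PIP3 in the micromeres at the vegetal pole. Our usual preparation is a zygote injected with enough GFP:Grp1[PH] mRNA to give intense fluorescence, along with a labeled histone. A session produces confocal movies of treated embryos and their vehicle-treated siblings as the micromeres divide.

1. **Score individual cells, however bright the pole looks.** Heavily expressed sensor can linger and spread at fly embryo poles without upstream signaling, perhaps on other lipids. Whole-pole measurements could likewise conceal a drop here.
2. **Register movies to metaphase, keeping the previous 300 seconds.** Differences can emerge within minutes, so unmatched snapshots may miss them.
3. **Build 3D masks.** Take the eroded cell without its nucleus as cytoplasm, and the dilated minus the eroded cell as membrane. Retain membrane pixels above 105% of mean perinuclear cytoplasm to isolate the rim.
4. **Divide mean membrane by mean cytoplasm, using raw values.** This measures recruitment relative to the available sensor.
5. **Average per embryo and plot all frames.** Cells from one embryo are not independent.
6. **Use a Mann–Whitney test at a time fixed by an independent pilot.** Choosing afterward exaggerates effects.
7. **Repeat with other cutoffs, a membrane marker and less mRNA.** These reveal threshold, folding and expression artifacts. The supporting evidence is slim and comes from flies, so verify the behavior in urchins and treat ratios as relative.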